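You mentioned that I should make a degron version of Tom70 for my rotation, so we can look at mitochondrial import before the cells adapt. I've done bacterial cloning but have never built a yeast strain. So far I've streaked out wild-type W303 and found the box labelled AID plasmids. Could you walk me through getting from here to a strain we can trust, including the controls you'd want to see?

You'll tag TOM70 by transforming a PCR product into a TIR1 strain, which takes about three weeks with checks. Tag the C terminus, since the N terminus anchors it in the membrane.

1. Check the maps for an AID*-FLAG or similar cassette and OsTIR1(F74G), with different markers. Choose TIR1 under the moderate ADH1 promoter, since the very strong TDH3 (GPD) promoter can increase degradation before treatment and leave more target afterwards. Borrow a W303 TIR1 strain, or integrate the linearised plasmid first.

2. Amplify the cassette with primers carrying 40 to 50 bases of homology on either side of the stop codon, omitting the stop and keeping the frame.

3. Transform about 1 µg into log-phase cells, with and without TIR1, using lithium acetate, PEG and carrier DNA (42 °C, 40 minutes). Include a no-DNA control, and recover for three hours in YPD before drug selection.

4. Restreak colonies, check both junctions by PCR, sequence the fusion and freeze two independent clones.

5. Compare untreated growth on glycerol, and import, with the parent. Compare Tom70 levels with and without TIR1 to detect leakiness.

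6. Add 0.5 µM 5-adamantyl-IAA (or 1 µM 5-Ph-IAA) and blot at 0, 15, 30, 60 and 120 minutes. Use the earliest time with about 90% loss, probably around 30 minutes.

For import, include DMSO and ligand-treated TIR1-only controls, and compare the Tom70-dependent ADP/ATP carrier with largely independent Su9-DHFR. If the effect is weak, delete the paralogue TOM71.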